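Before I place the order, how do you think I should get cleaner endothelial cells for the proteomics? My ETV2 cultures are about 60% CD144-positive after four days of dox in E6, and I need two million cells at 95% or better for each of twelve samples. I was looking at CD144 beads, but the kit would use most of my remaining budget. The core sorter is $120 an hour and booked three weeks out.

I'd hold the order and spend two weeks improving the induction, since 60% is low for ETV2. Book the sorter now as a cancellable fallback.

These are the likely causes, in the order I'd check them:

1. The medium is limiting conversion. E6 contains insulin, which can lower purity during ETV2 induction. Try three days of dox in plain DMEM/F12. Cell numbers will fall, then recover after replating, when insulin is fine. This doesn't help in every lab or line, so test it beside E6.

2. Induction is sparse or uneven. Seed single cells at 100,000–300,000 per cm² so they are nearly confluent the next day, and give fresh dox daily at 1–2 µg/mL.

3. Some cells have silenced or never carried the transgene. Stain for ETV2 after 24 hours of dox. If only about 60% are positive, reselect the iPSCs with the construct's antibiotic or thaw an earlier passage. Cloning is the more durable fix but takes over a month.

4. Your line needs supporting signals. If nearly all stain positive but conversion stays low, add 50 ng/mL VEGF and 10–20 ng/mL FGF2, and try two days of 6 µM CHIR99021 before dox.

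One plate can compare your current method, plain DMEM/F12, added growth factors, and growth factors with CHIR priming, each at two densities. After induction, replate onto collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, which often enriches further. Fibronectin and EGM-2 with VEGF and 10 µM SB431542 is an alternative, though purity may be slightly lower. Measure CD144 and yield three days later, harvesting gently because trypsin can cleave CD144.

If you reach 95%, you need no purification. Otherwise, I'd choose beads, ideally a small pack or one shared with another lab. Even at 60% purity and 60% recovery, you need only about 70 million starting cells altogether, so check whether the kit is far bigger than necessary. A second column pass usually improves purity.

Sorting is better if beads miss 95% or your samples are ready together. Allow roughly 8–12 hours with setup, or $1,000–1,500, and compare that with the kit plus columns.

Whichever you use, process all twelve samples identically and wash thoroughly with protein-free PBS before lysis, since albumin masks weaker signals. Also ask the proteomics core whether they need two million cells, as many workflows manage with a tenth of that.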